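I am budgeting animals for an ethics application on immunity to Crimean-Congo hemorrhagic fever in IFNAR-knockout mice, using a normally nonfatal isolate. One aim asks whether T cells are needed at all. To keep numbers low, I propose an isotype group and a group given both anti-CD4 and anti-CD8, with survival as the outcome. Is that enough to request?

Request twice as many groups. In these mice, a usually survivable isolate can kill most animals depleted of just CD4 or just CD8 cells, while those depleted of both survive better. Your smaller design could spend animals on wrongly dismissing T cells. Because labs' results disagree, check your model with concurrent isotype, anti-CD4, anti-CD8 and combined groups, matched for sex, cohort and antibody total. Add daily weights and tissue viral RNA near day 21, which can reveal impaired recovery using the same mice. Put all four groups in the application.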